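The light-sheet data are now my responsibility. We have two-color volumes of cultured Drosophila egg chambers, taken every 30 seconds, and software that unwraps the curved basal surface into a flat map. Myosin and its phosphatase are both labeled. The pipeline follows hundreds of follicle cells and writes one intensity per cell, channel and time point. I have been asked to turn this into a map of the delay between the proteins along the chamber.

The existing table cannot give me reliable delays. Unwrapping changes the geometry, but each entry is still a basal cell average. Phosphatase concentrates where myosin builds up and thins out elsewhere on that surface, so its average hardly moves. Having hundreds of cells will not restore a signal that cancels inside each one.

I have to return to the surface images and add a local measurement.

1. I will align each cell's frames by centroid and make a time average of myosin.
2. From that image alone, I will place a small box within the half-maximum boundary of the strongest medial patch, avoiding junctions. It will travel with the cell. Picking the brightest pixels anew in each volume could introduce false correlations.
3. I will save box and whole-cell means for both colors, each corrected for bleaching and scaled to its mean.
4. At both scales, I will look for the period at the first nonzero autocorrelation peak and the delay at the maximum of corr[myosin(t), phosphatase(t + τ)]. Positive delays put phosphatase second, and 360° × delay/period gives phase.
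5. I will map the box delays. Where only the box oscillates, I will infer redistribution, and where the total also oscillates, I will suspect net recruitment.

Box size matters most. If the patch occupies a quarter of the cell and draws evenly from the remainder, a mask covering four fifths keeps less than a tenth of the swing. There is no agreed optimum, so I will test a range in several cells, find the smallest that gives a consistent delay, and apply that rule everywhere. I should see amplitude fall as the box expands, and the periphery darken as the patch fills.

Surface-fitting errors could also mimic pulses, so an inert fluorophore must go through the same pipeline. Finally, I will compare the tag with antibody staining at different pulse stages.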